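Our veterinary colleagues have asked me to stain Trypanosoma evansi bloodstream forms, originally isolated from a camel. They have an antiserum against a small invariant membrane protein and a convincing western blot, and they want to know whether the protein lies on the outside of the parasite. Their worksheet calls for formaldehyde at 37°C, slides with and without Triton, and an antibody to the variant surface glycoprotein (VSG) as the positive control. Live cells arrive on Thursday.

A quick run could have me reporting no surface protein when it is really there. In T. brucei, warm fixation can erase staining of proteins beneath VSG, probably by cross-linking the coat above them. Triton extracts lipid and would leave that mesh standing. My VSG control would glow regardless.

T. evansi has the same sort of coat, so I need these cells cold before any fixative touches them. I'll dilute them in five volumes of ice-cold PBS with 10 mM glucose and 40 mM sucrose, spin at 4°C and wash cold. After resuspending them, I'll add an equal volume of ice-cold 6% paraformaldehyde and allow 10 minutes at 0°C. Once they are washed, blocking and staining can happen on the bench.

I'm extrapolating from limited evidence in a close relative, so I'll keep a 37°C sample and image both preparations identically, with and without detergent. Signal that requires cold fixation but no Triton would suggest an external, coat-shielded epitope. I'd want non-penetrating labelling before stating that firmly.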